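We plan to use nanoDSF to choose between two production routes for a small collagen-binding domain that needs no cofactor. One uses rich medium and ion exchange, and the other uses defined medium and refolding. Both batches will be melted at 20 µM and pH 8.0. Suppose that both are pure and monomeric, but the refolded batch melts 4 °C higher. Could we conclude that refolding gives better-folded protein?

Your batches will have touched different reagents and equipment, so they may differ in what they carry as well as in how they fold. Melting reports on the protein together with its cargo, and a small stabilising companion would show on neither a gel nor a sizing trace.

Here the medium or the refolding chemicals could leave metal on surface histidines and carboxylates. The higher Tm might then mark the more contaminated batch, and you would choose a route for its impurity. The gap alone can't tell you which reading is right.

Needing no cofactor doesn't stop a domain from picking up zinc or another metal that may raise its Tm. Split each batch, and treat one portion for an hour with about 50 mg/mL of Chelex, washed and equilibrated in assay buffer. Treat the buffer separately. Remove the resin, confirm pH and concentration, and melt all four samples in triplicate. If the gap closes, metal probably caused it, and ICP-MS can identify a candidate to add back. If it survives both resin and 1 mM EDTA, exchangeable metal is unlikely to explain it, and folding becomes worth investigating. Compare the routes on their treated values.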